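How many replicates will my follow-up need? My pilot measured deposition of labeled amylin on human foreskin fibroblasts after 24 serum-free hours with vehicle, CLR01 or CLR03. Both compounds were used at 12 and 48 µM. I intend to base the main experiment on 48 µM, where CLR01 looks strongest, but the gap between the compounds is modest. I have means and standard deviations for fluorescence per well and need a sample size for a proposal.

The usual move is to put that gap and its standard deviation into a power calculator. Here the gap may be biased, because 48 µM CLR03 can harm serum-free fibroblasts that tolerate the same amount of CLR01. Be wary above roughly 17 µM, though that figure is tentative.

The CLR01-to-CLR03 signal ratio approximates the fraction of signal CLR01 leaves divided by the fraction of cells CLR03 leaves. Imagine that CLR01 halves deposition while CLR03 removes a quarter of the cells. The gap shrinks from 50 to 25 percentage points of vehicle. At equal variance, you would budget about four times the replicates, and the comparison would still be confounded.

First obtain MTT and nuclear-count curves for both compounds under your pilot conditions, with several points from 15 to 50 µM. Exclude doses that miss a predetermined standard, such as 90% of vehicle.

Then do two calculations. Power the specificity test at an equal dose that both compounds pass, probably 12 µM. Power 48 µM CLR01 against vehicle, include viability wells, and make no cavity claim from that comparison.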